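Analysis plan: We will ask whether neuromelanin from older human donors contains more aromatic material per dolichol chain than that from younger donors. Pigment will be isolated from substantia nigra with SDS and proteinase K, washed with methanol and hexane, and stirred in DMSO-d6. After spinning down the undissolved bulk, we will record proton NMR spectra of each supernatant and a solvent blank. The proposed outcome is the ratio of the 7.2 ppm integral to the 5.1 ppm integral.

First extracts can contain peaks that are absent from the blank yet vanish on re-extraction, despite washing. The 7.2 ppm peak appears to be one, although evidence is thin, so our ratio could reflect a minor soluble component.

We will therefore extract each pellet three times with fresh solvent and compare identically acquired spectra, continuing while ratios change. Loss will show separability without proving foreign origin, and persistence will not establish covalent attachment. If 7.2 ppm washes out while 5.1 ppm remains, we will report it as extractable material and drop the ratio as a measure of pigment structure.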